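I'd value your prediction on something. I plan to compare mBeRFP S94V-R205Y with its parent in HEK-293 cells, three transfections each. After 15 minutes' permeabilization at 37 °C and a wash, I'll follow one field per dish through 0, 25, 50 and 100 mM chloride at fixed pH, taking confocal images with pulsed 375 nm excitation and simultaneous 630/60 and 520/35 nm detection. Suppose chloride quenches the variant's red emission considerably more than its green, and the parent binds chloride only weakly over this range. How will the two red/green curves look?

The ratio cancels expression level and cell thickness, so it should follow the differential quenching unless another step changes the two channels unequally.

Permeabilization is one candidate. Ionophores would retain the protein, whereas detergent could let it escape during the wash and solution changes. Both colours come from the same construct, however, so loss largely cancels. It matters only when the signal approaches background, particularly the green autofluorescence from NAD(P)H and flavins excited at 375 nm. A steady background equal to a tenth of the green signal would lower the ratio by about 9% while preserving the trend. Bright cells and subtraction of the signal from similarly treated untransfected cells should keep this small.

The excitation light could also bleach the red form preferentially or convert some to a green emitter. Because one field is followed through rising chloride, this would mimic quenching. Rivalling the variant's response would probably require a change of roughly 10% per image, which is unlikely with four modest exposures. The parent would probably drift too, and a final return to zero chloride would reveal any irreversible change.

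The variant's red/green ratio should therefore fall progressively from 0 to 100 mM, with the greatest change per millimolar at low chloride and some flattening as binding approaches saturation. The parent's curve should remain nearly flat or decline slightly. Normalized to their own zero-chloride values, the curves will separate increasingly, by an amount set by the variant's affinity and the difference between its red and green quenching.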